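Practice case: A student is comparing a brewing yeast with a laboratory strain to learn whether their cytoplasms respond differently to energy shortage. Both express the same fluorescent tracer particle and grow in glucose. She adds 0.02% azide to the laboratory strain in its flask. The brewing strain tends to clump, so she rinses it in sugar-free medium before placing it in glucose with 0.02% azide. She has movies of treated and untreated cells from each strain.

**1. What must she do before comparing the strains?**

She must give both strains azide in the same way, or run both ways on each. Direct addition can cause about twice the slowing seen after a sugar-free rinse, probably because it acidifies the cytosol more. Her present design could make the brewing strain seem resistant simply because it was rinsed.

**2. How should she carry out the repeat?**

To approximate starvation's ATP drop, she should pellet log-phase cells and wash about five times in sugar-free medium, with spins of one to two minutes. She then resuspends them in 2% glucose medium with 0.02% azide and measures after 30 minutes. Each strain needs untreated, starved and washed-then-refed controls at the same medium pH. A parallel direct-addition arm connects the repeat to her earlier movies.

For every condition, she measures ATP by luciferase assay, cytosolic pH with calibrated pHluorin, and cell volume. These readouts show whether equal doses produced comparable states. She images every 0.5 seconds for a minute, takes K as the slope of the ensemble mean square displacement over the first ten lags, and reports slowing as 1 − K(treated)/K(untreated).

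**3. Can she attribute the remaining slowing to ATP loss?**

She first needs to test acidity and shrinkage. She should titrate potassium sorbate to the cytosolic pH measured under azide. In pH 5.0 medium, 2 mM gives about 6.4 and 8 mM about 5.9, although she must confirm this in her strains. Separately, 0.4–0.8 M NaCl shrinks cells while barely changing ATP or pH. If a matched control reproduces the slowing, ATP loss is not needed to explain it.

The delivery effect rests on one mRNP and one locus, its pH explanation is correlative, and the protection from washing is unexplained. Her parallel arms will show whether it holds for this tracer.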